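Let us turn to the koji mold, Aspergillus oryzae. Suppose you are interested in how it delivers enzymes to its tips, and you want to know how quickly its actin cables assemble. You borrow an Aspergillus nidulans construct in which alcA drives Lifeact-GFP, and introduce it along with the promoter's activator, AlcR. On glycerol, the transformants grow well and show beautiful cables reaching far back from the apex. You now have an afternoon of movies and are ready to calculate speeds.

First find out whether your label is setting those speeds. Lifeact stabilizes actin, and it takes surprisingly little. In A. nidulans, simple derepression on glycerol slows cable elongation to about a sixth of normal, although the colonies look healthy and the same medium suits GFP-tropomyosin.

The remedy in that species is to supply inducer and repressor together. With 2% threonine and 0.01% glucose, expression drops below the glycerol level, cables remain visible and most of their speed returns.

That recipe is lightly tested even in A. nidulans, so for koji mold it is only a starting point. Set up chambers with 2% threonine and several glucose concentrations around 0.01%. Match the spore number, volume and incubation time, because the fungus consumes the glucose. Confirm that the tips really are dimmer than on glycerol, and take the faintest condition you can track.

Now film at five to ten frames per second for up to a minute, and divide each cable's gain in length by its growth time. Finally, compare with tropomyosin labeled at native levels in another strain. Why another strain? Within one cell, both labels would report the same stabilized cables.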